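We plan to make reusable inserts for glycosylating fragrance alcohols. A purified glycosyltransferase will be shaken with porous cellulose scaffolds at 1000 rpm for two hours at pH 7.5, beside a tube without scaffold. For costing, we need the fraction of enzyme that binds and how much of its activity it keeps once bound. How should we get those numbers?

Your bound fraction will have to be inferred from what goes missing, so consider how many ways there are to go missing. Any total named after one contributor exaggerates it when others feed in. Ecologists meet this when they sum the DNA of plant pathogens in soil as a threat to their potted grass, although the fungus driving the result probably lives on moss. Unplanted pots can't settle that, because they also differ in shade and moisture.

For you, the tempting total is activity lost from the liquid, which includes enzyme that was inactivated without being bound. Counting that as bound can roughly double the yield and halve the effectiveness, so you would cost a process that captures enzyme better than yours does.

Shaking with cellulose can inactivate dissolved glycosyltransferase even when the scaffold-free tube is perfectly stable. Since your enzyme is pure, base both numbers on protein. Measure total protein and activity before loading, and again in the pooled supernatant and rinses. Blank the protein assay with buffer shaken with scaffold, and check for precipitate. Yield is protein removed divided by protein offered. For effectiveness, assay the rinsed insert and divide by the activity it should carry: milligrams bound times the starting units per milligram.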